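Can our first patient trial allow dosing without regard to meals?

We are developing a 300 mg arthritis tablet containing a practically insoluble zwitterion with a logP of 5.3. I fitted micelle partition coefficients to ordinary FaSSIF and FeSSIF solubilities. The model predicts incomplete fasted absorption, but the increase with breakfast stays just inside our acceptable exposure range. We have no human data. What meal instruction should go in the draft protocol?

Hold off on unrestricted dosing, because your fasted prediction may be too high. Your media lack fatty acids, and oleic acid can cut fasted solubility by about half for this kind of molecule. The real jump with breakfast could then exceed your range. Support for this comes from a single compound, so check yours.

Measure both media with and without oleic acid and cholesterol, adding 0.53 and 0.027 mg/mL respectively to FaSSIF, and 6.5 and 0.72 mg/mL to FeSSIF. Test fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7, since the fed shift can reverse with pH.

Fit neutral and ionized coefficients to the standard pair, then independently to the supplemented pair, starting from fasted pH 6.5 and fed pH 5. Check the fasted residuals and simulate both meal states with each set.

If both sets keep exposure within range, flexible dosing is a reasonable proposal. If they disagree, report both, provisionally favour the supplemented set, and specify a consistent meal condition until human data, including fasted exposure, settle it.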